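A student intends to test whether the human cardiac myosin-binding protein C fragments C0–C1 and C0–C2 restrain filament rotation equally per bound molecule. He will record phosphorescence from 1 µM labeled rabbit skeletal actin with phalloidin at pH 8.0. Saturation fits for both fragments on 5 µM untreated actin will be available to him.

Which measurement matters most for his comparison?

He must measure each fragment's occupancy under the phosphorescence conditions. He should cosediment 200 µl samples at 1 µM actin, with identical label, phalloidin, buffer and temperature, throughout the titration. The molar ratio of bound fragment to actin in each pellet is the occupancy.

What would go wrong if he relied on the saturation fits?

C0–C1 binds this actin at about half the predicted level, so its effect per molecule would come out about half its true size. C0–C2 follows its prediction below 10 µM, where its effect saturates, and escapes that error. The comparison would be skewed against C0–C1, and checking only C0–C2 would reveal nothing amiss.

Could he repair the prediction by correcting for ligand depletion?

He should not count on it, because neglecting depletion in the original fit errs in the opposite direction. The shortfall remains unexplained. He should overlay predicted and measured binding, redo any calculations where they differ, and compare the fragments on plots of response against measured occupancy.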